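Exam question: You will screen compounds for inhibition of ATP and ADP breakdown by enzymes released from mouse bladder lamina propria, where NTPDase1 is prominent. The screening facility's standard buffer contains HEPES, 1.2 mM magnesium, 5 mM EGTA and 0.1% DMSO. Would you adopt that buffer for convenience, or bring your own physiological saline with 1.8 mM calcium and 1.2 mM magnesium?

Model answer: Switching buffers assumes that a mixture shares the flexibility of its most conspicuous enzyme. Prominence doesn't establish which protein performs each reaction, however, and losing a cofactor may favour one step while disabling the next.

The facility's buffer withholds calcium. If that silences ADP breakdown, there will be nothing to inhibit, and useful compounds will be missed.

These bladder enzymes can indeed stop hydrolysing ADP in EGTA and magnesium, while hydrolysing ATP faster, so that ADP collects. The cause is unconfirmed and other laboratories' findings vary. I would therefore bring the physiological saline, and check both buffers before adding any compounds. That means separate 2 µM etheno-ATP and etheno-ADP reactions at 37°C, followed for an hour against enzyme-free blanks. I would accept the facility's buffer only if both time courses matched those in saline.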